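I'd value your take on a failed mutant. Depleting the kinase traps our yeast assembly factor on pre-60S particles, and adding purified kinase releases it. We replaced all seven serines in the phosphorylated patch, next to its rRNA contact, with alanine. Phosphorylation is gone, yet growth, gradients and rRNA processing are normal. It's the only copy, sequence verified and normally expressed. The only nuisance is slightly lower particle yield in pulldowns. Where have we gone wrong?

My best bet is that the 7A mutant binds the particle more weakly and so no longer needs phosphorylation to leave. Serines beside an rRNA contact may contribute hydrogen bonds, so replacing seven could do the phosphates' job and hide a defect that fewer substitutions would reveal. Your lower pulldown yield fits that, but doesn't prove it.

1. Deplete the kinase in the 7A strain. This is the deciding experiment. If wild type gets trapped and 7A doesn't, you have a bypass mutant, which supports your model. Score particle association, since growth may stay poor if the kinase has other jobs.
2. Compare binding by washing both sets of particles with roughly 100, 300 and 500 mM salt. Purify through another bait and normalise to it. Earlier loss of 7A indicates weaker binding.
3. If 7A still gets trapped, add purified kinase to those particles, with no-ATP and kinase-dead controls. Release requiring active kinase would suggest that the relevant target is a neighbouring protein or the kinase itself, which phospho-MS on that reaction could identify. Release without catalysis would suggest physical displacement.

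Start partial alanine mutants now, looking for one that binds normally but releases poorly. Mutate the best-supported sites together, judged by kinase consensus, conservation and any mapping, and add overlapping pairs within that core. Compare growth, gradients and rRNA processing with wild type and 7A, and follow up the most strongly retained mutant. Glutamates at the same sites should relieve the block, though mimics can fail. Introduce the mutants by plasmid shuffle or under an inducible promoter, because a truly trapped mutant could be lethal or dominant negative.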